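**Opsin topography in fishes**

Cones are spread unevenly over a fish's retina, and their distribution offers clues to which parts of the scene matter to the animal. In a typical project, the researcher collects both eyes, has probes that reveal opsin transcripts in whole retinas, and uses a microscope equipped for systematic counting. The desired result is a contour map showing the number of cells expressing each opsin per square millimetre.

Wherever an opsin belongs to a recognizable cone type, establish that identity by hybridization and measure density in a fixed, unhybridized retina. Counting the label itself risks low values and misleading contours, since the processing is thought to tear away patches of photoreceptors. Neither additional frames nor shrinkage correction repairs this.

Orient both eyes and hybridize one. Throughout that retina, match fluorescence to brightfield and score the positive fraction of each cone type in intact areas. Lay the second retina photoreceptor side up, and tally single cones and double-cone pairs at approximately 200 systematic random fractionator sites, aiming for a coefficient of error below 0.1. Divide by frame area and smooth with a Gaussian kernel matched to the grid. An opsin found in one member of every pair has the density of the pairs.

The supporting evidence is narrow, so calculate the regional ratio of labelled to morphological density for each new species. Values below one suggest loss or failed labelling.

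Shape cannot identify an expressing subset of otherwise identical cones. Such patterns must be mapped from the label and confirmed in several animals, with densities regarded as probably low.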